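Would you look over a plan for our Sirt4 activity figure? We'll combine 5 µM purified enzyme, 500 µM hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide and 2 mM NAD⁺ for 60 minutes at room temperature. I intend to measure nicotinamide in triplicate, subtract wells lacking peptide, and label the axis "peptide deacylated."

That label requires a direct product measurement. Expect your nicotinamide value to be two or three times what mass spectrometry gives for deacylation. The difference is tied to the HMG modification, so your blank wells will miss it.

Run identical reactions for LC-MS, stopping portions at the start and end with equal volumes of 0.5% trifluoroacetic acid. Use standards for both substrate and product, and make sure their changes balance. Put acetyl-CPS1 through both methods as well, expecting agreement. Plot the LC-MS result as "peptide deacylated" and your original measurement as "nicotinamide released."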